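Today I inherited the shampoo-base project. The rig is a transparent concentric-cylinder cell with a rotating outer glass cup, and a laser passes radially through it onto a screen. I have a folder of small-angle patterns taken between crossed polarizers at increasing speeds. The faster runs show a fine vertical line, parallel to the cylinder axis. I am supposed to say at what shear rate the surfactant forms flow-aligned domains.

Vertical here means along vorticity, which suits aligned domains. But my beam also crosses glass walls and optics, and those could draw the same line despite the polarizers. Its arrival at high speed settles nothing, since the sample's birefringence changes too and can let more stray light through.

I need sample-free images at the original beam position, polarizer setting, exposure, and gain. A single image tests only one orientation of the cup, whereas a run sweeps its whole circumference through the beam. I will therefore step the cup around a full turn, and the inner cylinder too if possible. I do not know how often cells like this streak, so these images will have to tell me about mine.

If the line shows up, I will clean and rerun. Anything left gets a fixed mask, sized from the blanks, with those pixels omitted from my azimuthal profiles. Subtracting one frame would not remove something that varies with cup angle.

I will quote an onset only if the line is missing from every blank and returns reproducibly under shear after cleaning and refilling.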